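A researcher studying wetting would expect a larger dose of ionic liquid simply to put more liquid on a carbon film. It can instead lift the film, leaving droplets on the underlying support. Their shapes remain measurable, but they no longer describe carbon.

A microbiologist might expect gentle perfusion to leave antibiotic-treated bacteria undisturbed. However, it detaches some of their membrane bulges, which cease growing and persist. That probably explains part of the delay in bursting under flow. Both experiments keep producing numbers after liquid has separated the parts under study.

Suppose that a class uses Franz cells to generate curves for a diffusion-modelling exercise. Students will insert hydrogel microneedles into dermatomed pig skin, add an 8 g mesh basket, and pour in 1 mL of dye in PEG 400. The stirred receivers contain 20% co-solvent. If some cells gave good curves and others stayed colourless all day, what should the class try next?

Start by matching the parts.

| Case | Weakly held part | Disturbance | Misleading result |
|---|---|---|---|
| Wetting | Carbon film | Added liquid | Wrong surface measured |
| Bacteria | Bulge | Flow | Apparently longer survival |
| Class | Array | Flooded donor | Apparently impermeable dye |

One further fact has to be learned: the hydrogel swells on water from skin, but by under 1% in PEG 400. A loose basket can let needles out before they swell, giving no delivery. Fitting those curves would underestimate transport, and stronger dye would not reconnect the needles.

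The class should first open the colourless cells and look for an imprint with unswollen needles. They should then rebuild with a 0.5 mm spacer ring to accommodate swelling, press each array in for 30 seconds, and top it with a rigid open grid. The grid is clamped between the chambers before the dye goes in. Only curves from arrays that finish swollen and embedded should be modelled.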